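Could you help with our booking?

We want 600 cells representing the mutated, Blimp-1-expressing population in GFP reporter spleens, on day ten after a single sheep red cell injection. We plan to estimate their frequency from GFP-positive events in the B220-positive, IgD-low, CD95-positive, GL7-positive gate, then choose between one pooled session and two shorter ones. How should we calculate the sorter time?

Before doing the arithmetic, look at your frequency: it counts only cases showing one obligatory sign. Where some real cases lack the sign, such counts run low, and always at the expense of the same class. Fisheries analysts miss port visits this way when they require a position in harbour from transmitters that sometimes switch off there.

GL7 is your harbour position. It seems to disappear as cells increase Blimp-1, so you would underestimate the available cells and fill your plates disproportionately with early stages. Neither schedule would correct that, and there is no standard correction factor.

Run a pilot with GL7 unrestricted in the parent gate, and plot it against GFP. Count three fractions: GL7-positive dim, GL7-positive bright, and GL7-low or negative bright. All three are mutated. Don't count or collect GL7-negative dim cells, which are mostly germline, or conventional B220-intermediate, CD138-positive plasma cells. Add the three frequencies and multiply by your event rate and sorting efficiency. Divide 600 by that collection rate, allow for setup and failed PCRs, and book the time with those same three gates.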